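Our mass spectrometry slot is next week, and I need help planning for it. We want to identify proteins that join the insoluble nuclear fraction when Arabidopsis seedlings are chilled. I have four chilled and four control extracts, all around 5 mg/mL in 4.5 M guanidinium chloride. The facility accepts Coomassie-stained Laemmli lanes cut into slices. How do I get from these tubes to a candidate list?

Most people would desalt first, since guanidinium precipitates SDS, but that risks losses and you can probably skip it. Add half a volume of water to every extract to reach 3 M. Boil four volumes with one of 5× Laemmli buffer and load equal protein. Use 80 V until deposits form and the dye penetrates the stacking gel. With the power disconnected, wash out the wells and renew the running buffer. Resume, stain, and submit matching slices for comparison across replicates. Recovery remains unmeasured, so test a standard mixture with and without guanidinium beforehand.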